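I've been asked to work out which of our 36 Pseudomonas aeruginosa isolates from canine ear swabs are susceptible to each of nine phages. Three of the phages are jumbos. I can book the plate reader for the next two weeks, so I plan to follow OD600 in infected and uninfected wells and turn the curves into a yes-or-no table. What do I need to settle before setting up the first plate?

The integration window matters most. The conventional virulence index stops when the control reaches stationary phase, and some P. aeruginosa jumbos lyse only after that. I could throw out an active phage.

I'll add 10 µL of purified phage at 2 × 10⁸ PFU/mL to 200 µL of growing culture at OD600 0.1, then read every 15 minutes for 24 hours. An isolate counts as sensitive if its whole infected area divided by its uninfected area is below 0.8. Speed gets its own column, holding the first time the cumulative ratio drops under 0.8.

Is this sure to give the right table? No. The window and cutoff are workable, but they aren't proven to give more accurate host ranges. Brief lysis with regrowth could score negative, so I'll look at every curve. Induced prophages might also lower density without my phage multiplying.

I'll therefore spot serial dilutions from 10⁹ PFU/mL and look for single plaques on 0.5% top agar, using 0.3% for the jumbos, whose plaques can otherwise be invisible. Liquid-only hits will go down as unconfirmed, and no phage gets dropped before its full day is scored.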